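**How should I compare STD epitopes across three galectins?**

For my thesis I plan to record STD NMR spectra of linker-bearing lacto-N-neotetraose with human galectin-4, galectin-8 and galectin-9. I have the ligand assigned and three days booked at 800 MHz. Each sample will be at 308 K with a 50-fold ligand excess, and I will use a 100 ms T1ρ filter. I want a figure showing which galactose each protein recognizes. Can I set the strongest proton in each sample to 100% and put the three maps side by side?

**Best answer**

You can for galectin-8 and galectin-9, but the galectin-4 panel would mislead. Under your conditions, galectin-4 broadens the internal galactose so severely that it gives no STD, despite the ligand excess. The terminal galactose gives very strong STD, so normalization still produces a tidy map. Beside the other two proteins, where the internal galactose is among the strongest responders, galectin-4 would appear to ignore that residue.

The data cannot show that. STD is the difference between two spectra, and if a signal is lost in the noise in both, its STD is unmeasurable. Entering it as zero invents a result.

Here is what to do before calculating percentages.

1. Record a 1D proton spectrum of the ligand alone, in the buffer and at the temperature and field of your STD runs.
2. Record one with each protein at your 50-fold excess. Leave the T1ρ filter out of all these spectra, because it suppresses the broad signals you need to see.
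3. Overlay each mixture on the free ligand and look for particular signals that broaden markedly or vanish. Do this for all three proteins, since good behaviour in one does not vouch for its relatives.
4. Where there is no marked selective broadening, normalize and compare as planned.
5. Where there is, distrust that protein's whole percentage map. A workable replacement is a drawing with one symbol for selectively broadened protons, meaning probably involved in binding, and another for protons with clear STD.
6. Leave anything already broad in the free ligand as undetermined, because that width is not evidence of binding.

For galectin-4, this reading suggests that both galactoses participate. The broadening could come from only a minor complex, though, so don't rank them. Build your figure from two percentage panels and a qualitative panel for galectin-4, with the overlays underneath.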